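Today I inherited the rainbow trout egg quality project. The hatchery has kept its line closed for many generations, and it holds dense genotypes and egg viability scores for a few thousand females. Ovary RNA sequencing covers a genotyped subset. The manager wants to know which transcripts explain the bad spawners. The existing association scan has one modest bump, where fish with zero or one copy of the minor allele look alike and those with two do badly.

That genotype pattern looks recessive, so an additive slope is being diluted by healthy carriers. Other loci may be hidden entirely.

Can I use a recessive scan with ovary predictors built on dosage? Approximately, yes. S-PrediXcan computes Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w and standard deviations σ, and I can supply recessive z-scores. Both can mark the same haplotype. Regressing viability on predicted expression would just be additive again.

So I need two more kinship-adjusted scans, one testing alternate homozygotes against everyone else and one testing reference homozygotes, skipping alleles or homozygotes rarer than about 0.5%. Each variant contributes whichever has the smaller P, with reference-homozygote effects negated. Where this beats the additive scan, the unfiltered statistics go to S-PrediXcan, for splicing and expression, and also to coloc.abf around peaks below 5×10⁻⁸.

I will accept only Bonferroni-significant genes with PP.H4 over 0.8. Support for this approach is thin and comes from cattle, and picking the better coding flatters P values, so I must check off-peak inflation myself.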